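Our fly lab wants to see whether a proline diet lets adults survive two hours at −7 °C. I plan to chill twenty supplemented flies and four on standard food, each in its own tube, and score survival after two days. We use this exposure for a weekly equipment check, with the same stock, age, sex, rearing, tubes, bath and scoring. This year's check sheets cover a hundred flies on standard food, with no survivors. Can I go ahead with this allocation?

Your weekly check sheets are what settle this. They show that untreated flies like yours have died consistently, recently and in the very bath you will use.

A small control group becomes misleading when lethality is taken on trust from another laboratory, whose claim may depend on a single animal. Unaided survival can then be substantial, and the controls must be numerous enough to measure it. Your baseline has already been measured. With n untreated deaths and no survivors, the one-sided 95% ceiling on survival is 1 − 0.05^(1/n), which for a hundred flies is about 3%. Even at that ceiling, an ineffective diet would leave fewer than one of twenty alive on average.

So go ahead with twenty and four. Assign the diets at random, mix the tube positions and chill all the flies together, using the four controls to check that the run behaves normally. Provided they die as usual, compare the supplemented count against 3% with a one-sided exact binomial test. Three or more survivors would be significant at the 5% level. Report the check-sheet total alongside both groups' counts.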